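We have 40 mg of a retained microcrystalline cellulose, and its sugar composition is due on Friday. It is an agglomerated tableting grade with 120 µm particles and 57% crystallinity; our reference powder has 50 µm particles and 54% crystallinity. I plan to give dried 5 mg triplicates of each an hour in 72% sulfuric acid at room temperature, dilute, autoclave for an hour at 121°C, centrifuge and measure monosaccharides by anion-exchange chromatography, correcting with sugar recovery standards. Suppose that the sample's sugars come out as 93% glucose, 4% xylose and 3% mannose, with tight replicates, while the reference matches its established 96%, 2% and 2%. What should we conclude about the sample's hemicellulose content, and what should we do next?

At face value, that is 7% hemicellulose sugars against 4%, which is believable for cellulose made from a different pulp. But those are shares of the sugar released. Reading them as composition assumes that both powders dissolved equally completely, and we have not measured that.

Suppose yours did not. Strong acid can swell the outside of an agglomerate into a gel, leaving a poorly wetted core. Cellulose that escapes this first step largely survives the dilute autoclave step, whereas hemicellulose is much easier to hydrolyse there. We would spin out the missing glucose and see both minor sugars rise together, as they do here.

Would the shortfall have to be absurdly large? The ratio of minor sugars to glucose moves from 4 in 96 to 7 in 93, a factor of about 1.8. Identical materials could give that result if only about 55% of the sample's glucose were released. That is a big loss, but it amounts to roughly 2 mg of residue, which is easily overlooked. Xylose rises more than mannose, hinting at a real difference, though rounding these small numbers could account for it.

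Similar crystallinity argues against the crystals themselves being tougher, but says nothing about acid entering the granules. Tight replicates can reflect a reproducible shortfall, and the finer reference only validates the method for itself. Selective sugar destruction is less persuasive, since the recovery standards address it, but they are already soluble and cannot reveal undissolved cellulose.

I lean modestly towards incomplete hydrolysis, so I would not report extra hemicellulose yet. First, convert the existing chromatograms to anhydrosugar mass per milligram of dry powder. If both totals approach the weighed mass, the enrichment is real and you can report it. If the sample's glucose is low while xylose and mannose per milligram match the reference, the enrichment is an artefact. For a low total, grind 15 mg of your remaining 25 mg finely, repeat the triplicate with thorough stirring in the strong acid, and use that result on Friday provided the mass balances.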